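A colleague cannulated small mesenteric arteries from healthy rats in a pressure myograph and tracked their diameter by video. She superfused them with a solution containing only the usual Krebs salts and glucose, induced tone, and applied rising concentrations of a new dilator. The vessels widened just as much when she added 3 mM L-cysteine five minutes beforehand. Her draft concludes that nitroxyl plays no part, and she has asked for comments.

The result is inconclusive. Without a metal chelator, even freshly added cysteine can miss a known nitroxyl donor in these arteries, and measuring diameter leaves that buffer problem in place.

She should add 26 µM EDTA to all solutions and retest her dilator alongside Angeli's salt, each with and without the same cysteine pretreatment. A rightward shift or smaller maximal dilation counts as inhibition. Inhibition of both supports nitroxyl without proving it, while inhibition of Angeli's salt alone argues against extracellular nitroxyl. If neither is inhibited, the assay has failed.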